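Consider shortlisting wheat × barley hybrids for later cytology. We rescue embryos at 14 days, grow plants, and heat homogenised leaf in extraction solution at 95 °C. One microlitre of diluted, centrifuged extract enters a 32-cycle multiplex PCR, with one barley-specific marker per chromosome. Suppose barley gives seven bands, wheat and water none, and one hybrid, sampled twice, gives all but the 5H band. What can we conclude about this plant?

Your reading depends on whether the barley control fairly represents how the 5H marker would amplify in a hybrid. Barley has two copies of each target in roughly 10 Gb of nuclear DNA, whereas a full hybrid has one in roughly 21 Gb. The hybrid therefore supplies about a quarter as many targets per nanogram, and its extract may contain different amounts of inhibitors. Those effects need not cancel equally across a multiplex, because the weakest product drops out first. However, fourfold is only about two cycles, and the six other barley markers amplified in the same tube at comparable dosage. Selective failure in both samples would require a distinctly marginal 5H assay, which is unlikely if its control band is comparable to the others. Primer-site variation is also no concern provided the control is the barley parent.

The bands that are present could overstate chromosome content, since each detects only one short locus. Stray DNA is a poor explanation given the clean wheat and water controls and the same specific pattern twice. A fragment or translocation could supply a marker, and a deletion could remove the 5H marker while leaving some of that chromosome. These are possible, but whole-chromosome elimination is the usual event in this cross and the simpler explanation.

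Elimination can also leave a mosaic plant, so the leaf may differ from the root tips used for cytology. That limits how precisely you can predict the count, but does not undermine shortlisting.

This plant is most likely a partial hybrid that has lost 5H from the sampled leaf tissue while retaining 1H to 4H, 6H and 7H in at least some cells. Shortlist it on that basis. If the wheat complement is intact and undoubled, expect 27 chromosomes, 21 from wheat and six from barley, and let the planned cytology establish their integrity and uniformity.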